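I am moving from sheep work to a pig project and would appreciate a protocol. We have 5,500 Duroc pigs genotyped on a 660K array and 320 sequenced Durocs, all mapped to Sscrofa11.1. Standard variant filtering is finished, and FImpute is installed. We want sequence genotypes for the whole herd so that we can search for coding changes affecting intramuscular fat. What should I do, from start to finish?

The most useful step comes before building the inputs. Submitting every filtered variant leaves in regions packed with sequence variants but nearly bare of array markers, probably because of duplications, assembly errors or extreme polymorphism. A few megabases like this can cost you an entire FImpute chromosome, or come out wrong in a run that ends normally.

1. Split each chromosome into non-overlapping 1-Mb bins and tally array markers and sequence variants separately. Flag marker-poor bins, particularly variant-rich ones, judging against that chromosome's medians. No numerical cutoff has been validated.

2. Note any known difficult regions on your assembly, including the major histocompatibility complex. Do not reuse sheep coordinates. Experience of the crashes comes from sheep and cattle, so your own screen must guide you in pigs.

3. Run FImpute. If a chromosome fails, take its most extreme flagged block out of the reference genotypes, herd genotypes and map. Renumber the marker indices and retry before blaming memory. Blocks that cause no crash can stay, with their flags.

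4. Perform five-fold cross-validation. Take each fifth of the sequenced Durocs out of the reference, mask it to the 660K markers and impute it. Plot the mean correlation between true and imputed genotypes by bin, because a good chromosome average can hide a bad region. Distrust associations in bins below about 0.7, and list excluded intervals as untested.

5. Consider phasing with Eagle and imputing with Minimac3. This takes more computing but can finish chromosomes that FImpute cannot. Expect similarly accurate calls and slightly better dosages, with difficult regions still imputed badly.

6. If you switch, initially keep variants with Minimac3 R² above 0.4, then adjust that threshold by plotting cross-validated accuracy against binned R². Filtering may remove more than half of missense variants, so inspect the discarded coding candidates around each fat association.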